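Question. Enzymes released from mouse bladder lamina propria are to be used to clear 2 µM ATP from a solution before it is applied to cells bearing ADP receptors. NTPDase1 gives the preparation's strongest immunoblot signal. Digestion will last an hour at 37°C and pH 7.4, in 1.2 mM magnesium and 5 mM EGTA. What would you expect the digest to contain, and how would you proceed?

Model answer. Clearance requires consecutive reactions, and the reagent is unpurified. The most visible protein need not govern every reaction, so a buffer that suits one stage may disable the next and strand material halfway. Here the halfway product is ADP. A digest judged by ATP loss alone could look promising while gaining an agonist for the cells.

I would expect substantial ADP, with some AMP and residual ATP. This rests on a particular property of the bladder mixture: with calcium chelated and magnesium present, ATP hydrolysis can speed up while ADP hydrolysis is blocked. Since laboratories report mixed results, the prediction needs testing.

I would incubate 2 µM etheno-ATP and etheno-ADP separately, both in the proposed buffer and in EGTA-free buffer with 1.8 mM calcium and 1.2 mM magnesium, following them by fluorescence HPLC. I would then select a buffer and digestion time that remove both nucleotides.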